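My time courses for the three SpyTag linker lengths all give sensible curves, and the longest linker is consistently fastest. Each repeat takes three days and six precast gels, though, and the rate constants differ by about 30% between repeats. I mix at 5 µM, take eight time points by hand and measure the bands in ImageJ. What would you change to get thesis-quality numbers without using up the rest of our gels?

I'd run all three linkers side by side and report their rates relative to the shortest. A 30% spread is unsurprising for manual gel kinetics, and shared daily errors largely cancel in the ratios.

- Use single-use aliquots, one SpyCatcher dilution and a block at 25 °C. Measure the tag stocks carefully, because their concentration errors won't cancel.
- Start and sample all three with a multichannel, quenching into hot SDS buffer and heating at 95 °C for five minutes.
- Run the gels as soon as sampling ends, starting the endpoint reactions ahead. Coupling may continue in stored boiled samples, inflating early points. If you must store them, first check that fresh and stored aliquots of an early point agree.
- Take six points: zero, roughly 0.5, 1, 2 and 4 half-lives, and a late endpoint. Those 18 samples fit on two 15-well gels, so three independent repeats cost six gels. Keep each curve on one gel.
- Quantify product as a fraction of product plus remaining SpyCatcher in each lane, correcting for molecular weight and using unsaturated images.
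- Fit a second-order model with a fitted plateau, since a single exponential is wrong for equimolar reactants. If the half-life is under a minute, drop to 1 to 2 µM.

Reanalyse your existing repeats this way first, as you may already have enough if the samples were run promptly or your storage passes that check. Report each rate constant, the mean and SD, and the within-repeat ratios with confidence intervals calculated on a log scale. If you need more runs, hand-cast gels will do fine.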